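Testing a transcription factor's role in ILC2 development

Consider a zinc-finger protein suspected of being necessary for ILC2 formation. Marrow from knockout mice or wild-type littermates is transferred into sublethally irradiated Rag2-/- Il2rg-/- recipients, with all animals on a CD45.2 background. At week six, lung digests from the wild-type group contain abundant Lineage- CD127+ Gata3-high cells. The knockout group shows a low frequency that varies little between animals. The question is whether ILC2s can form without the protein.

Require both ST2 and CD25 before scoring any cell as a donor ILC2, and set that gate against irradiated hosts that received no marrow. Although described as ILC-deficient, this strain can keep a few Lineage- CD127+ lung cells, including Gata3-high ones, that express neither marker. CD45.2 staining cannot separate them from the graft. They could supply the whole knockout signal, steady frequency included, making a complete block look partial.

Only some laboratories see these cells, and the evidence comes from lung cytometry of unirradiated mice. Measure them in your own animals, without assuming that irradiation clears them.

Stain all three groups together. Select Lineage- CD127+ Gata3-high RORγt- cells, followed by the ST2+ CD25+ subset. Confirm that this subset is essentially empty without marrow and well filled with wild-type marrow, and use B or T cells to establish that knockout grafts took. Compare numbers per lung as well as percentages.

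A clear excess over background supports development without the protein. Gata3-high cells missing the maturity markers remain inconclusive until a donor label or genotyping reveals their source.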